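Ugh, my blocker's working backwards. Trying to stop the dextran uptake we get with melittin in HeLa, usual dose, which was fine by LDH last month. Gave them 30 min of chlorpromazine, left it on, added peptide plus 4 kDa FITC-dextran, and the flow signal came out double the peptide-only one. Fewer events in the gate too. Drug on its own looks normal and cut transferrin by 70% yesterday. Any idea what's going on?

My best bet is that the combination is making the cells leaky. Chlorpromazine inserts into membranes, so it can turn a tolerated melittin dose into a lytic one. Small dextran then floods in, while dying cells drop out of your gate. Neither single-agent check would catch that. Less likely, your melittin is effectively stronger than last month because of a new aliquot, fewer cells or less serum, in which case peptide alone will leak too.

Run untreated, drug, peptide and both at matched cell density, with propidium iodide present during the incubation because pores can reseal. Keep the floaters, check ungated scatter, and measure LDH in parallel wells. Look at some live cells too: an even green fill means leakage, while spots mean endocytosis. If you find only brighter spots and no leakage, chlorpromazine may be raising endosomal pH and unquenching FITC, which a pH-insensitive label would fix.

If it is leakage, try melittin at a half, a quarter and an eighth of your dose with the drug present. Washing the drug out may help, but recheck transferrin because the block reverses. Failing that, use clathrin heavy chain siRNA.

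Bear in mind that melittin may normally admit 4 kDa dextran directly through the plasma membrane, so there may be no clathrin step to block.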